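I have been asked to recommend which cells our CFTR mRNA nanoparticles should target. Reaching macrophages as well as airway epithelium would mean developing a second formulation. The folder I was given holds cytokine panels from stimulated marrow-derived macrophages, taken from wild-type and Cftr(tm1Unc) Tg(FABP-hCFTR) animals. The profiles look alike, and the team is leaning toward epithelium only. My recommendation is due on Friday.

Dropping macrophages assumes these panels came from cells without CFTR. But FABP-hCFTR, nominally confined to the gut, is expressed in macrophages too. The human protein might be keeping their responses normal, although that has not been demonstrated. I therefore cannot rule out this target.

I will recommend holding the decision until we rerun the panel on transgene-free nulls and wild-type littermates. Before trusting that run, I need the macrophages themselves shown to be deficient, using transcript assays for mouse and human CFTR and a blot that would detect either protein.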